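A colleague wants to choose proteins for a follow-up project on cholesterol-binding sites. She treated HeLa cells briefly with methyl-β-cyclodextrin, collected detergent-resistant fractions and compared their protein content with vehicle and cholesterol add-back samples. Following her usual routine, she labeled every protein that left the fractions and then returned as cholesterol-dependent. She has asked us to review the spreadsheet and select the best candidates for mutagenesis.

Such lists arise because cyclodextrin changes the lipids that keep proteins buoyant in detergent. A mild exposure can deplete phosphatidylcholine and sphingolipids while bulk cholesterol appears steady, and cholesterol loading may restore flotation by compensation. Her candidates could therefore be responding to other lipid losses, which a cholesterol assay alone would miss.

Before choosing mutants, she should check what her treatment removes, since laboratories get mixed results. She needs detergent-free membranes from vehicle, treated, add-back and time-matched recovery cultures, prepared independently at least three times. She should quantify cholesterol, phosphatidylcholine and sphingolipids per milligram of protein and calculate 1 − treated/vehicle for each. Blots of total candidate protein and flotillin will separate loss from redistribution.

Selective cholesterol loss, with cholesterol and flotation both returning to baseline, would support her label. If other lipids fall, the column should read "cyclodextrin-sensitive, reversed by cholesterol loading." We would then prioritize proteins that also shift when cholesterol synthesis is reduced. Even those need a direct test of binding.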